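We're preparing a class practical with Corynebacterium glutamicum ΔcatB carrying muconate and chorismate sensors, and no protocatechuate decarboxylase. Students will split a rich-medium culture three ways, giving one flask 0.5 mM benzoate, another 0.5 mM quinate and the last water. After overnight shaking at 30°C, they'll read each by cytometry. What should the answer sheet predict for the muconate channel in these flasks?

With two metabolised precursors in one experiment, I'd ask whether something inactive alone might strengthen the response to the other. Certain extracts behave that way on pigment cells, inducing pigmentation genes only when a trace of hormone accompanies them.

Your strain has such an interaction. Quinate cannot become muconate, but even 0.1 mM heightens the benzoate-driven signal, in a manner dependent on qsuB. For that to happen, however, the same cells must receive both compounds. Your students put them in separate flasks, and your question concerns only those flasks.

The pathway map therefore gives the right prediction. Benzoate is converted to muconate, so that flask should be clearly brighter in the muconate channel. The quinate flask should be about level with the water control. Put that on the sheet and run the practical as written.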